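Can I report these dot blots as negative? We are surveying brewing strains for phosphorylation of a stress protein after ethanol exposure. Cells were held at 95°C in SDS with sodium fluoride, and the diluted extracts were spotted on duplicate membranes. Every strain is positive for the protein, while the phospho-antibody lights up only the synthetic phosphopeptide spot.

Not yet, because hot SDS extraction can wipe out a phospho-signal even with fluoride present, while total protein looks fine. The peptide spot says nothing about extraction.

Take two pellets from one ethanol-treated culture. Extract one your way, and bead-beat the other with glass beads in chilled Triton buffer with inhibitors, never heating it. Match the final buffers, spot equal protein, and compare phospho-to-total ratios. Signal only after beads implicates preparation, once a western with a phosphatase-treated control supports specificity. Evidence is limited and most sites tolerate boiling, so let this pair decide.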